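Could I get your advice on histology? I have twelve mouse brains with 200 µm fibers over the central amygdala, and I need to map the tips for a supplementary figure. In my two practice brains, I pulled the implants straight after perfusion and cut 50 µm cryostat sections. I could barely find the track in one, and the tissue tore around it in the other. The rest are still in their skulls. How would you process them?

Post-fix the remaining heads with the implants still in. Freshly perfused tissue is soft enough to tear or close over the track, whereas further fixation sets it around the fiber. I'd take one brain through this first:

- Remove the jaw, open the skull base, and leave the head in 4% PFA at 4 °C for 24 to 48 hours. Stay near 24 if you plan to immunostain, and skip this if they've already had that long.
- Hold the skull firmly and draw the implant out along the fiber's axis without rocking, then dissect.
- Sink the brain in 30% sucrose, usually for two to three days, since incomplete cryoprotection also causes tearing. Nick one hemisphere for orientation and freeze in OCT.
- Cut 40 to 50 µm coronal sections parallel to the track at about -20 °C. Keep every section through the amygdala in order, because the tip spans only four or five.
- Mount directly onto charged slides and counterstain with DAPI.

Mark the tip at the track's deepest flat end and match that section to the atlas using the optic tract and external capsule. Faint tracks often show up by green autofluorescence or GFAP staining. If the first brain still tears, embed the next in agarose and cut it at 75 to 100 µm on a vibratome.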